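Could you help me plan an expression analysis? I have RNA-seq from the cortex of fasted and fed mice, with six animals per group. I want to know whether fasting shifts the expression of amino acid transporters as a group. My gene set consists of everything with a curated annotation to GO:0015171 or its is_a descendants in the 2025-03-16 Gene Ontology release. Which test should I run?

Most people would go straight to a gene set test, but yours could end up measuring synaptic signalling. That release places glutamate-gated ion channels (GO:0004970) under amino acid transporters, although glutamate only opens them and inorganic ions pass through. Curated evidence cannot protect you, because the mistake lies between terms.

First read each contributing term's definition and ask whether an amino acid crosses the membrane. Subtract GO:0004970 with its descendants, and any other faulty branch. Collect genes directly annotated to the remaining terms, then run your test on that set.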